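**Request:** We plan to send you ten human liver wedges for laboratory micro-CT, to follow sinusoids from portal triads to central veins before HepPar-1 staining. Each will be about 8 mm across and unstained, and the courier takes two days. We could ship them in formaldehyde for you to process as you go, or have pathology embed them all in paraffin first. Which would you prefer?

**Reply:** The choice determines what will occupy the spaces you want to see, and how easily we can change it. An X-ray image shows a cavity by its difference from the surrounding solid, so a filler of similar density can hide it. The step from protein to wax is roughly 0.45 g/cm³, compared with 1.35 from protein to air. That is probably part of why liver can disappoint in paraffin. Embedding everything could commit all ten wedges to images in which the sinusoids fade out halfway along.

Please ship them in fixative. We'll still try wax first, because experience differs between facilities and some obtain cellular detail. One narrow core will get a long acquisition, drift correction and phase retrieval, and we'll section it to see what the scan missed.

If we can follow the sinusoids, we'll embed the others. Otherwise we'll freeze-dry millimetre-sized pieces, which can show the vessels you want, although the supporting evidence is modest. After acetic acid treatment, we'll wash in phosphate-buffered saline, remove the salts with ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. We'll scan them unstained in a dry, closed, thin-walled holder, keeping glue out of the pores.

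Expect the layout to be largely intact, but lengths may drop to two-thirds and volume to about 30%, so we'll measure each piece on either side of drying. We'll then rehydrate and embed them for H&E and HepPar-1, which should both still work. Please stain an adjacent, routinely processed piece alongside to confirm that.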